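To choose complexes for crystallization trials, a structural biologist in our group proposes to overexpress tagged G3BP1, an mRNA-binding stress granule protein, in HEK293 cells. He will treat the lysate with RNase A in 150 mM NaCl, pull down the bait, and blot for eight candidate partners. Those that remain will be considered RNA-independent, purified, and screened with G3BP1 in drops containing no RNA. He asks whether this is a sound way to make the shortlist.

The shortlist could include partners that RNA helps to retain, which would be an expensive discovery to make after purification. Overexpressed CERKL, another mRNA-associated bait, illustrates the risk. Neither ordinary RNase treatment nor high salt dislodges its partners PABP, HSP70 and RPS3, but digestion in high salt reduces all three. Its partner eIF3B stays even then. Whether G3BP1's candidates divide in a similar way is something his single digest cannot tell him.

He should prepare two aliquots of the same lysate at each of 150, 450 and 600 mM NaCl. Only then should he add RNase A, at 100 µg/mL, to one of each, with buffer in the other. He should incubate them alike, pull down, and measure each candidate relative to recovered G3BP1.

Candidates released by the ordinary digest are RNA-dependent. Those reduced only by enzyme plus high salt are RNA-dependent at high salt, while those stripped by salt alone need retesting at an intermediate level. He should order the first constructs for candidates that stay bound through all three digests.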